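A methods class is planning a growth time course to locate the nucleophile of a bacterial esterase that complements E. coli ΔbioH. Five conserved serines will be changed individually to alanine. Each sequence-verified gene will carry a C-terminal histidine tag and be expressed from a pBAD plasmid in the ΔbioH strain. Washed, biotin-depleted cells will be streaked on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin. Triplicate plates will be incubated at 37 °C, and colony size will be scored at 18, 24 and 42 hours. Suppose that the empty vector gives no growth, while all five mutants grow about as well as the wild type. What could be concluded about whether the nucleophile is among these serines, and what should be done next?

My first inclination is to say that the nucleophile lies elsewhere, since replacing it with alanine should cripple a serine esterase. But does normal growth require anything like normal activity?

Carried-over biotin or a host bypass should also support the empty vector, so its failure largely disposes of both. Avidin makes feeding by released biotin unlikely, and sequence verification argues against incorrect constructs. I accept that growth depends on the cloned gene.

However, the empty vector supplies no esterase, whereas each mutant may supply a great deal of a very poor one. With a multicopy plasmid and glycerol medium, 0.02% arabinose can give substantial expression, and cells need very little biotin. For illustration, if a cell needs 500 biotin molecules per 5,000-second generation and contains 20,000 enzyme molecules, each must turn over only 500 / (5,000 × 20,000) = 0.000005 times per second.

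Could an enzyme lacking its nucleophile manage that? It might, because substrate binding and the oxyanion hole can remain and assist direct attack by water. Rare mistranslation could also supply a trace of active enzyme. I can't assume either happens here, but the control excludes neither. Nor does scoring at three times resolve it, because once biotin is sufficient, extra activity won't enlarge the colonies.

I would therefore conclude only that none of these serines is individually required for complementation at this expression level. The nucleophile could still be among them.

Next I would use the histidine tags to purify the wild type and all five mutants, then compare initial esterase rates per amount of protein. I would include an empty-vector mock purification to reveal contaminating host esterases, and check the folding of any inactive mutant. If one serine lies in a Gly-X-Ser-X-Gly motif, I expect its replacement to reduce activity by orders of magnitude. I'm moderately confident of that outcome, and much surer that these plates alone cannot exclude it.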